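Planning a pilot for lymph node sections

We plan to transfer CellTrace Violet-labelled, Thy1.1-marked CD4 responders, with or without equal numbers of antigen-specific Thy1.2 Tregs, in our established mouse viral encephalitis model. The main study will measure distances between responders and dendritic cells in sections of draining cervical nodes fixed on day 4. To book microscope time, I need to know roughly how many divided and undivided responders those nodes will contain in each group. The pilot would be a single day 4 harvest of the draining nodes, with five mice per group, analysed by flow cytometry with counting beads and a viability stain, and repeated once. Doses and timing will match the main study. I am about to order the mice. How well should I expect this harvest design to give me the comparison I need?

By day 4, a transferred responder may have stayed undivided, proliferated in the node, died, or left for the blood and inflamed brain. Tregs could alter any of these, so a lower count in the node would not by itself show that they suppress division. That ambiguity doesn't affect your booking, though. Cells that have left will be missing from your sections too, and you are sampling the same nodes on the same day after the same doses. Extra tissues or time points would explain the numbers without improving the estimate you need.

The labels also suit the job. Responders that divide many times may dilute CellTrace Violet into the background, but Thy1.1 still identifies them, so they count as divided. It also keeps the Thy1.2 Tregs from being mistaken for responders that have lost their dye. You only need to separate the bright undivided peak from everything below it, so poorly resolved later generations hardly matter.

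The main gap between flow and sections arises when the node becomes a suspension. Some responders will stay in the debris on the strainer, die during handling, or remain attached to dendritic cells and fall outside the singlet gate. Beads correct for the fraction of the suspension you acquire, but not for those losses. I would therefore expect the counts to run somewhat below the true content, perhaps more so for activated cells. That could matter for a precise claim about a small Treg effect, but it is unlikely to change whether you need a few sections per node or dozens. An undercount would also tend to make you book a little too much time, which is the safer error.

Five mice per group, repeated once, gives you ten per group and some sense of variation between infections. In an established model, that should reveal the approximate abundance of each population and any large group difference. Undivided cells may be scarce and their counts noisy, but that scarcity would itself tell you which population will dominate your imaging time.

I am fairly confident this will give you the rough comparison you need. Order the mices and run the pilot as planned.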